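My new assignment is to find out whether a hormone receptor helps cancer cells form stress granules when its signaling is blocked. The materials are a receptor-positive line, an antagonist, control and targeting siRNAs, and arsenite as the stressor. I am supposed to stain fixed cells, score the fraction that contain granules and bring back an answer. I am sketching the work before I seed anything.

A quick run could declare the receptor irrelevant when it actually speeds assembly. Standard 500 µM arsenite can override a supporting factor, and late fixation lets slow cells catch up.

The androgen receptor is my guide. A day of 10 µM enzalutamide lets receptor-positive cells form granules at about 20 µM arsenite, a dose that does nothing visible alone. Knockdown lowers the count at 30–60 minutes, but the difference fades by 75 minutes and is lost above roughly 100 µM.

So I must calibrate with the antagonist present, as a half-maximal dose from vehicle-treated cells would overshoot. I'll pretreat control-siRNA cells with antagonist or vehicle for 24 hours, then test 0, 10, 20, 50 and 100 µM for an hour. I'll take the lowest dose giving clear granules only in combination, and use it to compare knockdown with control at 30, 60 and 75 minutes.

A gap that closes would show a delay, without making the receptor essential. The numbers come from one prostate line and one siRNA, so I'll adjust timing to my controls, try another siRNA and verify that core granule proteins are unchanged.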